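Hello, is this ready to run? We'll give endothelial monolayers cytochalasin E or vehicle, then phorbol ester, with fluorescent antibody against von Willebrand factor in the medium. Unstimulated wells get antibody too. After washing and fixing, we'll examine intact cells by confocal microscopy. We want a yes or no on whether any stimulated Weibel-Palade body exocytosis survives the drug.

You have a label binding its target in mid-action, and such labels can change the behaviour they record. This one traps cargo at open granules. Actin disruption alone leaves those granules open for minutes without making others fuse into them more often, but with antibody present that cumulative fusion rises sharply, probably because membrane retrieval stalls.

That may well happen in your wells. However, the antibody cannot reach the cargo until a granule has opened to the outside, and cumulative fusion also needs that first opening. It can enlarge an exit site, but only where the event you are asking about has already occurred.

Go ahead with antibody in the medium as planned. If drug-treated, stimulated cells show exit sites clearly above the unstimulated background, report that exocytosis survives.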